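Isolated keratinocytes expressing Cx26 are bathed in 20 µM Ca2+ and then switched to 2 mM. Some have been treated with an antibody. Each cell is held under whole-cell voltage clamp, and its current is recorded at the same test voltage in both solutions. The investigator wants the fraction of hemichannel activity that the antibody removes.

Most people would subtract the high-calcium current from the low-calcium current and compare groups. Tracing the signal to its source shows that this is sound.

For N channels with unitary conductance γ, open probability P and reversal potential E, the current at voltage V is I = NγP(V − E) + L, where L is background. Raising calcium closes the channels. If L stays constant, which cells lacking Cx26 can help verify, subtraction gives ΔI = Nγ(P_low − P_high)(V − E).

An integrated calcium-indicator trace would need another term, because its area is the sum of an early spike and a much larger delayed wave. That wave may reflect intracellular amplification, and it can vanish when preincubation falls from 60 to 20 µM. Here, however, the electrode measures charge crossing the membrane directly. ΔI contains no wave term, and a higher P_low simply enlarges the signal.

The 20 µM bath can therefore stay. Divide each ΔI by cell capacitance to obtain a density J, and calculate the inhibited fraction as 1 − mean(J_antibody)/mean(J_control).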